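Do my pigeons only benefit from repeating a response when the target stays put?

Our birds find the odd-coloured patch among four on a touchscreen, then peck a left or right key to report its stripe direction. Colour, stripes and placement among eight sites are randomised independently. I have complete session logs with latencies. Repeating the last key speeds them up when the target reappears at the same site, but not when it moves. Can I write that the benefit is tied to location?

Best answer: Only for the immediately preceding trial. Responses made two or more trials ago may help at other sites even when the latest one does not. The evidence for this is thin and comes from humans, so check it in your birds.

Before dropping any trials, code each lag k from 1 to 8. Set R_k to +0.5 for a matching response and −0.5 otherwise, and code colour likewise. Record whether the current target's site then held a target, a distractor or nothing. Regress latency on response, site category, their interaction and colour for all lags together, letting effects vary by bird.

Test the different-site benefit at lag one and across an older window chosen beforehand, then test their difference. Strict specificity requires both estimates to exclude a meaningful benefit.

Next, replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention between zero and one and d_k is the distance between targets. Fit each bird by maximum likelihood with g = 1, g = 1 only at zero distance, and g = exp(−d/σ). Compare AIC, held-out predictions and lag profiles.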